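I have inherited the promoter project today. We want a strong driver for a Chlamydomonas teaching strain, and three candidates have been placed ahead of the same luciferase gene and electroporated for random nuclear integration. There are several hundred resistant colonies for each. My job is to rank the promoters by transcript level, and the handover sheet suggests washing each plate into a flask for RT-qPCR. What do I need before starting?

First I need the fraction expressing, which could be under 5% or around 80%. Silent colonies often dominate, pulling pooled RNA toward background even when luciferase still separates constructs.

I'll assay about 160 random colonies per promoter, subtracting the parent's luminescence and dividing by chlorophyll fluorescence. If positives are scarce, I'll retest each promoter's brightest five and extract those. My ranking will then describe top expressers, with the positive fractions listed separately.

Evidence for this masking is thin and labs differ, so I'll check whether RNA follows activity in my cultures.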